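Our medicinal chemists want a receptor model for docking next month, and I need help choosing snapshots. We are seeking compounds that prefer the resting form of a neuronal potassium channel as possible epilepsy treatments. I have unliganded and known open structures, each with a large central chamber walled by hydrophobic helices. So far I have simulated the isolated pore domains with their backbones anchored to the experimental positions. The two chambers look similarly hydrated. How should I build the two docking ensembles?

The natural first move is to cluster the trajectories you already have. However, that could give you two effectively open receptors. A chamber like yours may stop conducting only when its helices move inward and displace water. Anchoring the backbone suppresses that change, however freely the side chains move, and so affects both the shape and the solvation of your docking site.

Rebuild the two ensembles under one protocol:

1. After minimization, hydrate the chamber for around 50 ns, restraining the backbone at 1000 kJ/mol/nm².
2. Lift all protein position restraints and leave them off. This is the decisive change. Allow a minimum of 200 ns without voltage, continuing until chamber water, opposing helix Cα distances, wall side-chain orientations and hinge hydrogen bonds are steady.
3. Launch five to ten replicas of about 1 µs in 1 M KCl. Apply 300 mV through E = V/Lz, where Lz is box height. Convert N net crossings in time t to current with I = Ne/t, where e is the elementary charge.
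4. Verify that any narrowing is limited, appears across replicas, preserves the tetramer and does not occur in the open form.
5. Watch for lipids slipping between subunits. If they do, record it and add dummy atoms inside the chamber that weakly repel tail carbons alone. Confirm that water and current agree with unmodified runs where lipids stayed outside.
6. Label the relaxed unliganded form non-conducting if its water content and current are both far below the open form's. Partial drying is enough. Confirm similar hydration at 150 mV and 0.15 M salt.
7. Cluster the settled, unrestrained frames for docking, keeping the deposited models as a separate set. An optional current measurement with anchored inner helices will show how much release mattered.

Tell the chemists that the relaxed receptor is only a candidate resting state. The supporting evidence comes from few channels, and another gate may also operate, so test predicted state preferences by patch clamp.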